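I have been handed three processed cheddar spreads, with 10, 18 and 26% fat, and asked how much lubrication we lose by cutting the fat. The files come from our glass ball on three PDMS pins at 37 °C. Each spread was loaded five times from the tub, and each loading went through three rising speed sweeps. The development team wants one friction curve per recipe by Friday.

That makes fifteen curves per recipe, but how many describe the spread in the tub? Probably five. Sliding seems to merge droplets into a lasting fat film, which lowers friction afterwards. My recipes may break down unequally, so pooling everything could shrink the very gap I am after.

I'll build each Stribeck curve from the five first sweeps, taking the mean and standard deviation at every speed, once I've confirmed that resting times matched. Sweeps two and three get their own averages as a check on shear stability.

I can't assume a size for the effect, so I'll calculate (μ₁ − μ₃)/μ₁ from each loading's first and third friction peaks. Before smoothing, I'll also look for a local dip, beyond which even sweep one may describe altered cheese.

Then I'll compare recipes at the peak and at 10 and 100 mm/s, since low-speed gaps may fade at eating speeds. Coalescence is only an inference. Microscopy before and after sliding would test it, and a Newtonian oil on new pins would reveal surface drift.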